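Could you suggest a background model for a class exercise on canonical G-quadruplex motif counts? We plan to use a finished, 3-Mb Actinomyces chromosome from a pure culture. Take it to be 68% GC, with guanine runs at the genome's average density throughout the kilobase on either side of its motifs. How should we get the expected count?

Contaminating contigs needn't concern you with a finished chromosome. I would ask whether anything besides the property of interest separates sample from reference, since that can raise a score unnoticed. In dopamine transporter imaging, for instance, small heads read high because template scaling changes how much of the target is sampled.

For motif counts, the danger requires G-rich patches. These generate chance motifs, and genome-wide shuffling erases them, exaggerating enrichment, particularly at low GC. But your motifs have average surroundings, as is typical at high GC, so there are no enriched flanks to erase.

Use the ordinary chromosome-wide shuffle, preserving dinucleotides. Make about 1,000 copies, scan both strands exactly as for the real sequence, and report the observed count beside their mean.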